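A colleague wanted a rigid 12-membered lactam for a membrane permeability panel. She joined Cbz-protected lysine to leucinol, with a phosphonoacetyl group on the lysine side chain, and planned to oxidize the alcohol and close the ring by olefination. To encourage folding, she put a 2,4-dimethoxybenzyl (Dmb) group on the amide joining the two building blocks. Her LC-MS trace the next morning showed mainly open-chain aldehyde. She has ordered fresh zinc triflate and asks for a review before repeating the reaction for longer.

The change most likely to help is to move Dmb to the lysine ε-nitrogen. A tertiary amide in the middle of a chain can favor folding, but this particular nitrogen is attached to the aldehyde's α-carbon. A bulky group there can stop closure altogether, probably because it obstructs the approaching phosphonate anion. Fresh reagent would not relieve that crowding. On the ε-nitrogen, Dmb can assist folding while leaving the aldehyde accessible.

She should rebuild the precursor, installing Dmb before the phosphonoacetyl group.

1. Treat Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight, and collect the solid. Keep Cbz, since the bulkier Boc tends to impair closure.
2. Acylate the new secondary amine with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane.
3. Couple plain leucinol using PyAOP and DIPEA, leaving its hydroxyl free.
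4. Oxidize with Dess–Martin periodinane (1.2 equivalents) in dichloromethane for 90 minutes. Wash with thiosulfate and bicarbonate.
5. Add the crude aldehyde over two hours to Zn(OTf)₂ (2.2 equivalents), TMEDA (1.2) and triethylamine (4) in THF, ending near 5 mM. Stir overnight at room temperature.
6. Remove Dmb and Cbz with 9:1 TFA/thioanisole at 50 °C for four hours. Aqueous TFA with triisopropylsilane leaves a stubborn N-benzyl impurity.

She can expect roughly four-fifths of the material to close, whereas simply omitting Dmb often loses half or more. A vinyl coupling near 15 Hz will confirm the E-alkene, and the mass spectrum will distinguish monomer from dimer.

The steric explanation is an inference, and direct evidence on the two positions is narrow. Running her leftover precursor beside the new one on a small scale would check the choice for her compound.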